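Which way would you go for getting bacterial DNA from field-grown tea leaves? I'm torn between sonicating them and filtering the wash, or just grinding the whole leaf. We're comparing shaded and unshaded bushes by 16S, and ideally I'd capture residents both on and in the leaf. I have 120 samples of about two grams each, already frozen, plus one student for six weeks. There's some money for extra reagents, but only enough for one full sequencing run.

I'd grind whole leaves, since washing misses most internal residents, and frozen leaves leak chloroplasts into the wash anyway.

1. Grind each sample in liquid nitrogen, then bead beat 50 to 100 mg using a plant kit with inhibitor removal, as tea is rich in polyphenols.
2. Amplify with 799F and 1193R to avoid most chloroplast DNA. Gel purify the roughly 400 bp bacterial product (plus adapters) from the larger mitochondrial one.
3. Pilot eight samples in week one. If bacterial bands stay weak after diluting the template tenfold, try 515F and 806R with plastid and mitochondrial PNA clamps, checking that they match tea.
4. Randomise shaded and unshaded samples across batches, and sequence extraction blanks and a mock community.

Host carryover varies widely between plants, so check the pilot with inexpensive outsourced amplicon sequencing before committing your only run. If it's high, add blocking oligos matching the offending tea organelles to the first PCR, with 3′ C3 spacers to prevent extension. Gains vary, so sequence three extracts with and without them, checking bacterial share and lost taxa.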